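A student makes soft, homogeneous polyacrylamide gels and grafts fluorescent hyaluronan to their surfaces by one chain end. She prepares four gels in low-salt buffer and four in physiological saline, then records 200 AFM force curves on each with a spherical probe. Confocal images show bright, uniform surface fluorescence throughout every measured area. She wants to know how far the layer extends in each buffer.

Question 1. What would a hasty report of "covered" and "bare" fractions get wrong here?

It would invent bare sites. A two-component Gaussian mixture always returns two groups, even from a single population. Keeping only the longer group would discard valid measurements and overestimate the layer's length.

Question 2. When is such sorting needed, and what settles the matter for these gels?

It is needed on patchy surfaces, such as the lining of an excised artery. Bare cells often stiffen with depth, which the brush model interprets as a short brush on a stiff cell. Pooling those fits underestimates length and confuses lost coverage with thinning. Here the hyaluronan itself is fluorescent, and its signal is uniform wherever the student measured. Every curve comes from a coated site, so she can pool them as usual.

Question 3. How should she get from the curves to her answer?

First, she subtracts each baseline and multiplies deflection d by the cantilever's spring constant to obtain force F.

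Second, she fits F = (16/9)E√R δ^(3/2) near maximum load, where the layer should be almost fully compressed. R is probe radius and δ is gel indentation. This gives the gel modulus E and contact position Z₀.

Third, she uses that fit to calculate δ at each force and then the separation h = Z₀ − Z + d + δ, with piezo position Z increasing toward the gel.

Fourth, she fits F = 50k_BT R N^(3/2) L exp(−2πh/L), where k_BT is thermal energy, for length L and grafting density N. She adjusts the fitting window until it satisfies 0.2 < h/L < 0.9.

Finally, she takes the geometric mean of L for each gel and compares the buffers, treating the gels as her replicates.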